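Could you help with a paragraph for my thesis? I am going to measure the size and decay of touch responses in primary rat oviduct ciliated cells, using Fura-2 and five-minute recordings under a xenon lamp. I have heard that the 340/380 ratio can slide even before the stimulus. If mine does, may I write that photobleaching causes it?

Record five unstimulated minutes first, and compare the ratio with and without background subtraction. If subtraction removes the slide, report that. Otherwise, repeat with far fewer exposures. Less drift points to bleaching or light damage, while unchanged drift points to leakage, redistribution or real calcium change. You can write that the two signals can decline at different rates, with unequal bleaching as one possible explanation. For remaining drift, first try an exponential fitted only to pre-stimulus frames, and use it only if that window predicts the rest of your unstimulated recording.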